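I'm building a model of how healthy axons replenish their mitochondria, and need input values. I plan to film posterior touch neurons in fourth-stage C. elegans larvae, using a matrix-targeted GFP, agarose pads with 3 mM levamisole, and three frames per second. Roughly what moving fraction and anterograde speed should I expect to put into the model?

You want normal values, yet every animal supplying them receives the same treatment to make it observable. Such treatments can alter a living cell without making it look ill, and agreement between animals won't expose the change. Fly anatomists face this when a genetic line used to label neurons apparently shortens their branches, possibly through toxicity. Brain after brain repeats the error, and it takes an independent method to reveal it.

Your shared treatment is levamisole, so the model would describe a drugged axon. The direction can't be reasoned out, since the mechanism is unknown, but there are rough figures for your preparation. Expect a little over 40% of mitochondria to move, with anterograde speeds near 0.3 μm/s. Under a drug-free microfluidic membrane, expect about 20% and 0.4 μm/s. Your model would contain too many travellers, each going too slowly, and might overstate turnover.

Levamisole roughly doubles the moving fraction even inside the device, so the pad doesn't explain it. Because speed errs the other way, no single correction factor will rescue your inputs. Record about 15 stage-matched larvae under the membrane without drug. Fix the axonal region and movie length, count movement as at least 0.6 μm over five frames, and enter fraction and speed as separately measured parameters.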